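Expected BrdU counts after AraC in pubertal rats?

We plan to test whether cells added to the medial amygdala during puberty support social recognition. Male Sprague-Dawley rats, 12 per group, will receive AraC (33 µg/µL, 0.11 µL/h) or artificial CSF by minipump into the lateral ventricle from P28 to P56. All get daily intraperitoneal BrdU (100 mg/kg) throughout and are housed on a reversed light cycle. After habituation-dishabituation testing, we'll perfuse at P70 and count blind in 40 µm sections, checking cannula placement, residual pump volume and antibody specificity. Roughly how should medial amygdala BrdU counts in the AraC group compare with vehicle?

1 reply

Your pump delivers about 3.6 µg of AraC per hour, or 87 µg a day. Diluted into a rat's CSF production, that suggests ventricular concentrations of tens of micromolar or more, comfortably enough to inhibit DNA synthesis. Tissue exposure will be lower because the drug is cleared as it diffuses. So does enough survive the journey to wherever the medial amygdala's new cells divide? Your intraperitoneal BrdU will label them by way of the blood, but the AraC starts several millimetres away, and neither good cannula placement nor an emptied pump shows that it arrived.

Reasoning only tells me that suppression there can't be assumed. The rest comes from a small amount of experimental data in rats: AraC given into the ventricle acts mainly on progenitors beside the ventricles, and appears to miss lateral regions such as this one, even over four weeks.

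I would expect little or no reduction relative to vehicle, so your behavioural test risks saying nothing about these cells. Run a small pilot first, with the same BrdU schedule, and count the anteroventral periventricular nucleus alongside your target. Knockdown there alone would mean that the pump works but probably misses the amygdala's progenitors, and that you should develop local delivery.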